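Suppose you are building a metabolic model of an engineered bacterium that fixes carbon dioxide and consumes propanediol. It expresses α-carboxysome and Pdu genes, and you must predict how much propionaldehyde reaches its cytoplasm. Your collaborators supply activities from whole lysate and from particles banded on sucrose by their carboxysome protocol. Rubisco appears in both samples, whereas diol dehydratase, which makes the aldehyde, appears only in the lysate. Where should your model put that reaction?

You cannot place it yet, and choosing the cytoplasm could greatly overstate aldehyde exposure. Carboxysome purification can discard Pdu compartments, even those of comparable size with shell proteins in common. Ask for a fresh culture, split ahead of lysis, with each compartment's own protocol followed exactly and both enzymes measured in both products. If dehydratase turns up in intact particles from the Pdu route, your model needs an encapsulated pool. Request single-operon controls too, because we know this selectivity from just one host. Only then should you calculate leakage.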